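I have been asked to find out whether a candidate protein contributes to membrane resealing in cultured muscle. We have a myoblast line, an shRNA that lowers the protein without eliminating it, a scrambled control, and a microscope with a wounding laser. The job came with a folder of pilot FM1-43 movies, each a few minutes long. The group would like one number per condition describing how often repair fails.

What would I call a failure? Residual protein probably differs between myotubes, so perhaps half could give slow rises or high plateaus that I cannot classify. A forced cutoff would only conceal that. I need to know what becomes of each cell, which means being able to find it again.

I will use gridded dishes, photograph the fields with their codes, and number both targets and untouched neighbors. After wounding at a dose most controls survive, I will record the dye, then return at one hour. My number will be the wounded cells that have vanished divided by all those wounded. An empty position counts as an outcome, whatever the movie showed.

I also need myotubes to begin with. Depleting annexins can block fusion, and if my candidate does likewise, I will add the shRNA about eight hours after starting differentiation.

This readout has had mixed results elsewhere. Before trusting it, I will check that untouched cells stay put in both groups and use a viability dye to see whether dead cells remain attached.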